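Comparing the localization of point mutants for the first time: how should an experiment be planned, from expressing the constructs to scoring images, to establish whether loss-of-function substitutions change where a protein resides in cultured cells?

I'd compare wild type and mutants side by side at near-endogenous expression, then score them blind against a compartment marker. Use one backbone with a monomeric tag such as mEGFP, placed away from targeting signals, and sequence every construct. Check that tagged wild type functions and localizes like the endogenous protein. Include a benign substitution and, if available, a known mislocalized mutant.

Pilot with transient transfection, using about 50 to 100 ng of construct per well of a 24-well plate, topped up with empty vector, and image at 24 hours. If localization varies with brightness, switch to inducible stable lines. A knockout background is better if the protein oligomerizes. Run a western blot, since loss-of-function mutants are often unstable and cleaved tag can mislead you.

If yours is a viral replication protein, such as hepatitis C NS5A, localization from a plasmid may differ from that during replication. How often is uncertain, so check any mutants that still replicate in a replicon or infection. Include unrelated mutants with similarly reduced replication and protein levels, to test whether low replication alone explains a change.

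Fix in 4% PFA for 15 minutes and stain for nuclei, the expected compartment and likely alternatives, especially the ER for membrane proteins. Look at live cells once to exclude fixation artefacts. Choose fields in the nuclear channel and collect unsaturated confocal images with identical settings.

Decide your metric beforehand, such as nuclear to cytoplasmic ratio or Pearson correlation with the marker. Score 50 to 100 cells per construct in each of three independent experiments, comparing cells of similar brightness. Run statistics on the experiment means, because cells from one well aren't independent replicates.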